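Identical conditions can handicap candidates unequally.

An antibody preincubated on ice can block the human cell-death protein BAK while seeming useless against mouse BAK. It binds the mouse version more slowly, possibly because a loop must move first, and warmer preincubation reveals the inhibition.

Gene-finding programs learn from known genes with some surrounding DNA attached. A customary long stretch can reduce one program's accuracy while sparing another, for unknown reasons. Both comparisons depend on a setting that looked neutral.

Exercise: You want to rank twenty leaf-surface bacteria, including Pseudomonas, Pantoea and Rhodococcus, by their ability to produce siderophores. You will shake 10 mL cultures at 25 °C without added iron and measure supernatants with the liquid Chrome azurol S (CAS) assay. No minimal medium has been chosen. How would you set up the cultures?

Solution: Unrelated strains may have different optima, so one medium could understate some. The carbon source is the counterpart of the ice or the DNA length, and a poorly matched producer would rank too low. Soil strains behave this way: succinate can hide production in a Rhodococcus, and glucose in a Pseudomonas. Leaf strains need checking.

Run separate succinate and 20 mM glucose cultures, with a third substrate where practical, and rank by best titer. Avoid lowering phosphate automatically for the assay's sake, since yield can fall almost threefold. Test 70 against 7 mM on several strains, reading full-phosphate supernatants and their blank after fivefold dilution in water.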